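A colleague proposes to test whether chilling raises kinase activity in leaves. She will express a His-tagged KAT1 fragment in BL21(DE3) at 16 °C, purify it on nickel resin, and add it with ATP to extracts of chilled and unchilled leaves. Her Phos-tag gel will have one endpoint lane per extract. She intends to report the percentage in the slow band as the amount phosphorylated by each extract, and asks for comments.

Reading the endpoint band as product is routine, but here it counts protein that was shifted all along. This fragment has a slow band as purified, due at least partly to phosphate, possibly attached by host kinases. Both of her percentages would be too high by the starting fraction. That shared baseline could not by itself create a difference between chilled and unchilled lanes, but she wants amounts.

She should run her preparation with and without alkaline phosphatase on a Phos-tag gel, alongside an ordinary gel for loading. On seeing the slow band give way, she should treat the batch for 6 hours at 37 °C in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. This yields more unphosphorylated fragment, which plant extracts can still phosphorylate. Ni-NTA repurification followed by dialysis is one way to clear the phosphatase so that it does not undo the reaction.

Residual phosphate may persist, so the gel also needs time-zero and no-extract lanes. I would approve the plan with these additions, and have her report each endpoint percentage minus the starting one.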